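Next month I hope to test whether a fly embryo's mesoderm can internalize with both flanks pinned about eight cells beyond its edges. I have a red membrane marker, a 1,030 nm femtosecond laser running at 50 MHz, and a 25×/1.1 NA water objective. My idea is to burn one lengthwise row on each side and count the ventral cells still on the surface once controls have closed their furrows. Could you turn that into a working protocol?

The choice that matters most is the depth of the burns. In these embryos, a row focused at the contact between epithelium and vitelline membrane can hold for all of invagination. A row 2–5 μm below the tissue surface resists at first, then detaches and lets more normal movement resume. That knowledge comes from doing the experiments, rather than from comparing depths systematically, but plan around it. You also need a movie, since a final count cannot distinguish internalization despite pinned flanks from internalization after they came free.

1. Mount your labelled embryos before any furrow appears, with both row positions accessible.
2. Fill the objective's back aperture and set the average power there to 200 mW. That value is for an objective transmitting 63%, so treat it as a starting point if yours differs.
3. At the first position, bring the focus to the apical side, as near to the vitelline membrane as you can get it.
4. Expose for 40 ms per spot. The site should become brightly fluorescent.
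5. Work along the anterior–posterior axis, correcting the focus to stay on the curved surface. A 150 μm row takes about 12–20 s. Repeat on the opposite flank.
6. Acquire images every 15–20 s for the whole invagination period, keeping both rows and the adjoining ectoderm in view.
7. Generate kymographs across the anchors. A bright trace that sits still and then heads ventrally indicates detachment. A gap opening beside a stationary trace indicates tearing. Note the first frame of either event.

Expect two intact rows to inhibit internalization, leaving more ventral cells on the surface than in controls. Split any movie with a failure at the moment of release, and describe the later movement separately. Make your final cell count in the embryos whose two rows are still attached, with untorn ectoderm, when the controls close.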